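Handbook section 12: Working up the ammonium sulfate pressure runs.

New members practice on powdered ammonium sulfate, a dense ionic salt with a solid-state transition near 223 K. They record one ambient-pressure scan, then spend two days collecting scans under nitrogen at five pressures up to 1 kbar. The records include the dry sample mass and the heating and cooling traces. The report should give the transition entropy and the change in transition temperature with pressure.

Most people would divide by the weighed mass and fit all six pressures together, and that is correct here. A new ambient reference and an active-fraction correction are needed when gas enters a flexible framework's pores and changes the solid lastingly. This salt has no such pores, so nitrogen simply transmits pressure.

1. Apply the calibration for each pressure, because compressed gas changes heat transfer in the cell.

2. Subtract a baseline and choose integration limits consistently, because this transition has a tail that affects the area.

3. Divide heat flow by absolute temperature, integrate over time, and divide by the full dry mass. This gives the specific entropy change, since the whole sample takes part.

4. Fit transition temperature against pressure with the initial ambient point included, because every scan describes the same substance. Fit heating and cooling separately so that hysteresis does not distort the slope.

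5. Compare the slope with Δv/ΔS, using the jumps in specific volume and entropy at the transition. This checks the calibration and integration against thermodynamics.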